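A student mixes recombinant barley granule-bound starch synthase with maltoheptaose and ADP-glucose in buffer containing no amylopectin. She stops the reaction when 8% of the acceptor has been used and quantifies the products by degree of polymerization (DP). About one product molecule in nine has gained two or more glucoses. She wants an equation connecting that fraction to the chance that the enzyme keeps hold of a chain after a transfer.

Maltoheptaose is DP7, one unit short of where this enzyme's activity roughly triples. Its first product therefore reacts faster than it does.

Suppose every transfer ends in release. Let DP7 react with rate constant k and DP8 with rk. Early on, conversion is x ≈ kt, and the DP8 fraction is also about kt. Second additions accumulate as the integral of rk·kt, giving rx²/2. Dividing by x gives the multiply extended share of products:

F ≈ rx/2.

Equal rates predict 4% here, but r ≈ 3 predicts about 12%. Her result needs no retention.

Now allow continuation with probability p. This requires no second encounter, so F approaches p as x approaches zero.

She should therefore measure subsaturating rates k(n) at each length, then run DP8 alongside maltotriose, sampling until just before donor depletion. Both profiles should be compared, at equal glucose incorporation, with the release-only balance for molar concentrations:

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n).

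An excess early tail and a positive intercept for F on DP8 would support processivity at that length, though only indirectly.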